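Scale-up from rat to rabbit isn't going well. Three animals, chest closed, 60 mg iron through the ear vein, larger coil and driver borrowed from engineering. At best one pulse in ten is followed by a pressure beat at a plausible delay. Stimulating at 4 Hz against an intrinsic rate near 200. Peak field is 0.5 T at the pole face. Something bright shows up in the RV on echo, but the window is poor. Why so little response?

My best bet is too little force at the heart. Force depends on the field gradient as well as the field, and both fall steeply with distance, so 0.5 T at the pole says little about an RV perhaps 2 cm away. One pulse in ten could also be pure coincidence, so you may have no capture at all.

I would work through the causes in this order.

1. The magnet may not reach. Measure the RV depth, then map the pulsed field in millimetre steps around that distance. Compare field and gradient with the rat coil at its working distance. If they fall short, bring the pole against the chest and try the rabbit prone over it. A very sharp tip won't help, because its gradient is short range.

2. The borrowed driver may not deliver your pulse. A larger coil usually has more inductance, which slows the rise and fall. Record the current at 4 Hz and compare it with the rat waveform. Slow edges need more drive voltage and faster turn-off. Use square pulses of 30 to 60 ms, and check that both current and field fall to zero between them, since a core can stay magnetised. A modest holding current or a short gap can nearly abolish capture, probably because the particles can't loosen and strike the wall again.

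3. Too little iron may be staying in the RV. The bright spot could be bubbles or papillary muscle, with the particles left in the ear or lost to the lungs. Inject freshly resuspended particles through a jugular catheter with the magnet already holding, then flush. After 30 to 60 seconds, switch to pulses with no holding current, accepting some washout. Check any saved hearts and lungs for iron before increasing the dose.

4. The rate margin may be slim. Pacing at 240 should overtake 200, but check that sinus rate isn't climbing, and try 4.5 Hz briefly.

Do the two bench checks before using another rabbit. Then count capture only when runs of beats lock to the stimulus rate, and score an unpaced recording against dummy pulse times to get your chance level.

If it still fails, bring the pole close to the RV in a terminal open chest experiment. Capture that disappears as you withdraw it gives you the working distance your coil must improve on.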